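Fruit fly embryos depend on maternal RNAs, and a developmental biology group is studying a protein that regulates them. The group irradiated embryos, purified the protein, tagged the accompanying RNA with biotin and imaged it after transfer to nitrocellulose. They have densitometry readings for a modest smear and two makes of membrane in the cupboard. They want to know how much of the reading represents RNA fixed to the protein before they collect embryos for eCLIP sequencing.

Start from the ways light can arise in the measured area. Crosslinked RNA contributes X, non-crosslinked RNA remaining on the membrane contributes R, and local image background contributes B. The irradiated lane therefore reads U = X + R + B. Treating U − B as crosslinked RNA assumes that R is zero, yet some nitrocellulose products retain free RNA.

Without irradiation X disappears, leaving V = R + B. Provided R is similar in both lanes, the ratio Q = (U − B)/(V − B) equals (X + R)/R. Hence 1/Q roughly estimates the UV-independent share, and 1 − 1/Q is the share the group wants.

To make R comparable, immunoprecipitate from equal amounts of irradiated and untreated embryos of the same stage. Ligate biotinylated cytidine instead of the RNA adapter and run the pair together. Since R depends on the product, split the samples across both makes. Detect by chemiluminescence, reading the region destined for excision and each lane's local background at a single unsaturated exposure.

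Anticipate 1/Q of a little under a tenth, occasionally a fifth or more. These expectations have a narrow basis and may not fit embryos, and retention could be negligible. Treat Q below about five as a prompt to look further. If the untreated signal falls on the other make, the membrane is implicated. If both lanes are dim, suspect inefficient crosslinking or recovery.

RNA already present in the membrane was never labelled, so it appears in neither equation. Look for it as foreign sequences in input libraries, which are vulnerable because their adapters are added after transfer. The less contaminated make can have the larger R.

Finally, Q describes total signal and says nothing directly about peaks, which generally change little after input normalization. Before rejecting either make, prepare libraries on both. Compare fold-enrichment over size-matched input, significant peak recovery, and repetitive and abundant RNA families. Agreement resembling that between same-membrane replicates means retention is unlikely to be distorting the map.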